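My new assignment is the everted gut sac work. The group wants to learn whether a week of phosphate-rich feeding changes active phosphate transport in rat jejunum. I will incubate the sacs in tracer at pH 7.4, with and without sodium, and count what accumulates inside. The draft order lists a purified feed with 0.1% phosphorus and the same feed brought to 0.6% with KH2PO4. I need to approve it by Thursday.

My incubation buffer is identical for all sacs, but the tissue will have spent a week adapting to the feed. KH2PO4 adds acid and potassium along with phosphate, so sacs inherit the same ambiguity as vesicles. Giving controls a chloride salt would cover only the cation.

I will request a blend. The dibasic molar fraction is about 1/(1 + 10^(pKa − pH)), or 0.61 with an effective pKa of 7 and a target of 7.2. For 0.6% phosphorus, my starting recipe is 18.9 g K2HPO4 plus 8.1 g NaH2PO4 per kilogram. Most importantly, I must slurry both finished feeds identically in water and adjust until their pH readings agree. I will also balance sodium and potassium, keep feeding and sampling times alike, and check urine pH and blood bicarbonate.

Increased uptake on acidic feeds has not been reproduced on matched ones, but that rests on limited vesicle work, and findings elsewhere conflict. If transport rises in my sacs, I will run the base, acidic and matched feeds together before naming phosphate as the cause.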